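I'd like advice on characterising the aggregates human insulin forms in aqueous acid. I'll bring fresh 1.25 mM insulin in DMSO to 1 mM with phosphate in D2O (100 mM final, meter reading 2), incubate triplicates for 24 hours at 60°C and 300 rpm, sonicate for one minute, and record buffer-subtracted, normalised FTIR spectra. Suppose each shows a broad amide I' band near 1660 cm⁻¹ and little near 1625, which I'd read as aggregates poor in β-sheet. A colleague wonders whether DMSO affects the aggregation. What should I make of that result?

The amide I' frequency reflects hydrogen bonding and coupling between backbone carbonyls. Insulin fibrils absorb strongly near 1620–1630 cm⁻¹. DMSO accepts hydrogen bonds from backbone NH groups but cannot donate any to carbonyls, so at high concentration it unfolds proteins, dissolves many aggregates and gives a broad band near 1660–1665 cm⁻¹.

A few percent of DMSO might only alter the kinetics or fibril form, but going from 1.25 mM to 1 mM means that four-fifths of your sample is stock. You would be incubating insulin in about 80% DMSO, where a meter reading of 2 also does not indicate the same acidity as in water.

Your colleague's concern therefore decides the interpretation. The spectrum is what unfolded, DMSO-solvated insulin would give, and it does not show that aggregates formed at all. Transmission FTIR of the whole sample includes dissolved protein, buffer subtraction cannot undo the solvent's effect on conformation, and any cloudiness could be phosphate precipitating. The result says nothing about aggregates formed in aqueous acid.

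Dissolve the insulin directly at 1 mM in acidified D2O with your phosphate, and repeat the incubation. Record a starting spectrum, then pellet the product and examine it separately from the supernatant, confirming fibrils by thioflavin T or electron microscopy. In aqueous acid at 60°C with agitation, I would expect β-sheet-rich fibrils with a strong band near 1625 cm⁻¹.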